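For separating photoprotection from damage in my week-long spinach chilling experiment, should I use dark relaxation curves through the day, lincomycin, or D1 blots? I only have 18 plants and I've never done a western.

Use dark relaxation curves. They're nondestructive, so all 18 plants last the week, and you can add a small lincomycin test on leaf discs.

I'd chill 12 plants and keep six warm at the same light. Measure predawn Fv/Fm daily on a marked leaf, starting before chilling. On days 1, 3 and 7, record Fm′ in the light, then pulse after 2, 5, 10, 20, 40 and 60 minutes of darkness. One curve at a fixed hour is enough, as repeated darkening changes the treatment. Keep any extra daytime readings at least an hour apart, with only about two minutes of darkness, since frequent pulses can inhibit plants in cold, bright light. The limit for spinach is uncertain, so compare final Fv/Fm with an unmeasured patch.

Quenching that relaxes within about ten minutes is mostly protective qE. The remainder mixes damage with sustained protection, and cold slows relaxation, so finish by following recovery for 24 hours in warm, dim light.

The other methods answer narrower questions:

- Lincomycin blocks repair, so it separates faster damage from slower repair. Float discs on about 3 mM lincomycin or water overnight in darkness, then compare Fv/Fm loss over a few hours of identical light and temperature.
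- D1 blots are worthwhile if you need to claim protein loss, but inactive D1 can persist in the cold. Freeze spare discs at −80 °C to keep that option.

Calculate NPQ using each leaf's prechilling Fm, keeping geometry and settings fixed, because a depressed morning Fm hides sustained quenching.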